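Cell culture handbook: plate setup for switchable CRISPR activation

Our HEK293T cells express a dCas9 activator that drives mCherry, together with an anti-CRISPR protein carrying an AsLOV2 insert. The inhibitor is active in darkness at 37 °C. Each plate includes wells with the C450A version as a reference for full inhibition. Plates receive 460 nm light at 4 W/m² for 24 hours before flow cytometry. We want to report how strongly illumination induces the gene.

1. Calculate the exposure first, because duration matters even with dim lamps. Here, 4 W/m² × 86,400 s comes to about 350 kJ/m², a dose capable of switching C450A hybrids in bacteria.

2. Plan for the illuminated C450A wells to gain mCherry. The mutation prevents adduct formation and makes quick handling fairly safe, but a day of light can produce a lit-like domain regardless, probably by reducing the flavin. That inactivates the inhibitor and frees dCas9. Dividing by these wells could make strong induction look negligible.

3. Take each construct's baseline from a matching plate kept dark at 37 °C. This is the condition in which you can expect the inhibitor to remain active.

4. Add a plate at 41 °C, also in darkness. Heat can inactivate these hybrids too, giving a rough preview of the released state. Lighting a temperature comparison could conceal that response.

5. Put insert-free inhibitor and no-inhibitor wells on all three plates. The former should remain dim and the latter bright. Shifts in either reveal effects unrelated to the insert. Reporter-only wells define background.

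6. Probe the medium in a spare illuminated well, because slight warming by the LEDs could also release inhibition.

7. Compare fluorescence per cell, which cytometry provides without a density correction. Since output rises in this design, report treated divided by 37 °C dark. Check whether C450A moves toward the no-inhibitor level.

8. Accept C450A as an unresponsive reference only after a time course, such as 0, 1, 6 and 24 hours, stays flat. Its behavior under long illumination is extrapolated from a single bacterial transcription factor and may differ in these cells.

9. If it responds, try adding G528A/N538E and repeat the time course. That pair preferentially dampens light switching, whereas T406A/T407A mostly dampens thermal switching.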